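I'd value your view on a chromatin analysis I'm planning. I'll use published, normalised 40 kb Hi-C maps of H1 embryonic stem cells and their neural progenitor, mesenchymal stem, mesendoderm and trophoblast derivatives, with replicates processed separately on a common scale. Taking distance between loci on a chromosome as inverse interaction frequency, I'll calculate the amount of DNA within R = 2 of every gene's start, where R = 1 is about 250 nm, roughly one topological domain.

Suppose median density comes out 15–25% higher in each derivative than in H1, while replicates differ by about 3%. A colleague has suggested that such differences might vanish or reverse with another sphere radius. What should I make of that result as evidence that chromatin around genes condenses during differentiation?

I would take it as good Hi-C evidence that chromatin around genes becomes denser during differentiation, at the scale of about 500 nm. The increase is five to eight times the replicate difference and appears in all four lineages.

Radius would worry me if the sphere held only a bin or two, or swallowed most of a chromosome. Yours spans a few domains and many 40 kb bins, and is applied identically to every cell type. Density accumulates over the whole sphere, so a modest change of radius is unlikely to erase that gap. A very different radius would describe another level of folding. Report the 15–25% increase with its scale stated.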